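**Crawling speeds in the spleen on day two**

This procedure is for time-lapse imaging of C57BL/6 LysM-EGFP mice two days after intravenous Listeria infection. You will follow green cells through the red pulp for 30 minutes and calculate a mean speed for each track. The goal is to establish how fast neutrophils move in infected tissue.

1. Track green cells regardless of intensity. Neutrophils are brighter than monocytes in resting spleens, but by this stage brightness cannot distinguish them.
2. Reserve the word neutrophil for independently identified cells, such as those labelled with Ly6G clone 1A8. Otherwise, monocyte movement enters your neutrophil average.
3. Allow an intensity cutoff only if antibody-defined subsets separate by EGFP in both uninfected and matched infected spleens. Confirm it on the microscope, because instruments differ.
4. Without that evidence, file the measurements as myelomonocytic cell speeds, which correctly covers both subsets.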